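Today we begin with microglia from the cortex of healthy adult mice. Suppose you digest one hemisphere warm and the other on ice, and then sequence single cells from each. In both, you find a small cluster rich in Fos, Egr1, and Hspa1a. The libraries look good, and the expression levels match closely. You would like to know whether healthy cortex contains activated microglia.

What would that match prove? It would reassure us if cells on ice were silent. But chilled cells can still transcribe heat shock genes, and they add a response to the cold itself. Whatever both digests induce cancels out of your comparison. We have little evidence on how large that bias is, so write "origin unresolved" and measure it.

Put 10 mM 4-thiouridine in the buffers for a 30-minute digest in the dark. Fix the cells in methanol, treat them with iodoacetamide, and quench with DTT. New RNA will now show T-to-C changes when sequenced. For each gene, divide those changes by the T positions read.

You need two comparisons. An unlabeled digest tells you the error rate. Where feasible, tissue labeled equally long in the intact animal and then homogenized tells you which genes turn over quickly anyway. Strong labeling confined to the digest implicates your procedure.

Finally, remove molecules carrying at least two conversions and cluster again with the same settings. If your activated cells rejoin the other microglia, preparation probably created the cluster. If they stay apart, remember that some new RNA escapes labeling.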